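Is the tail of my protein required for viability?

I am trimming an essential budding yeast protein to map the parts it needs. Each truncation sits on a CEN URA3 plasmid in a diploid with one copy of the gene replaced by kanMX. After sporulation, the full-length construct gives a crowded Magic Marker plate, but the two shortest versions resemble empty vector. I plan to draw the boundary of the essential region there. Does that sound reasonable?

Best answer: A shortened protein might support slow growth, and your plates cannot rule that out. The full-length control proves only that they reveal vigorous rescue. In gene replacement tests, this kind of plating can lose around a third of true complementation, sometimes including that by an intact yeast gene. The estimate is rough, laboratories disagree, and truncations may behave differently, so check yours by tetrad dissection.

Take both short versions, the full-length construct and empty vector. Separate twenty tetrads of each on nonselective agar, incubate for about seven days, and replicate onto G418, uracil dropout and 5-FOA. You are looking for colonies that grow on the first two and fail on the third. Include the pinpoint ones, and accept tetrads with three survivors, because some spores never inherit the plasmid.

Repeatedly finding those colonies means the truncation supports life, with partial rescue if they stay smaller than their full-length counterparts. Treat a truncation as nonrescuing only if none appear by the time you have about fifteen G418-sensitive, Ura+ spores. Full length must also rescue, and empty vector must not. Even then, poor expression or localization could explain the failure.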